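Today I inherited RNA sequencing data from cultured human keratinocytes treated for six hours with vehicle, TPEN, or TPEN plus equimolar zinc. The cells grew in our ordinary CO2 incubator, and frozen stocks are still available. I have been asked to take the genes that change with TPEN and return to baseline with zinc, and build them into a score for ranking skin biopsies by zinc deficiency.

My score will only be as specific as that filter. What else would pass it? With oxygen present, TPEN can pull tightly bound Cu(I) away and hold it as Cu(II). Zinc occupying the chelator prevents that as well. A copper-responsive gene would therefore change and recover just as a zinc-responsive one does, and I could end up mislabeling biopsies. No reanalysis of these three groups separates them.

I need a new batch with vehicle, TPEN, PSP-2, and PSP-2 carrying equimolar Cu(I). PSP-2 enters cells and selectively binds Cu(I), so impermeant bathocuproine disulfonate won't substitute. I'll pilot viability first, including the loaded complex, and reserve pellets for elemental mass spectrometry. The oxygen mechanism comes from buffer work, so I want to see what these cells actually lose.

I'll exclude genes that follow TPEN under PSP-2 but not under its loaded form, and flag those responding to loaded chelators. Provided PSP-2 lowered copper, genes responding only to TPEN stay as candidates. They could still reflect manganese or iron, so I'll confirm them by manipulating zinc transporters before scoring anything.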